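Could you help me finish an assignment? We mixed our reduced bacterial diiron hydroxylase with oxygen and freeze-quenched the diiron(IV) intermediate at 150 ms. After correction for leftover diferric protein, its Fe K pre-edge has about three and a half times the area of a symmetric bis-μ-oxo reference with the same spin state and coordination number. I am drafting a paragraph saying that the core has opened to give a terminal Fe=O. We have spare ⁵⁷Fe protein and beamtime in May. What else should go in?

Hold that paragraph, and use the protein and beamtime for Mössbauer and EXAFS. Pre-edge intensity comes from 3d–4p mixing, which short, uneven bridging bonds also promote. Distorting a closed core can raise its calculated area about fourfold, and matching spin and coordination number does not control for that. So far, you can report at least one strongly noncentrosymmetric iron.

1. Build symmetric closed, distorted closed, and open QM/MM models, varying terminal protonation and hydrogen bonding. The fourfold figure has thin computational support, so recalculate it and the distances below for your site.
2. Measure Fe–Fe by EXAFS. Expect roughly 2.8–3.0 Å if closed and 3.2 Å or more if open.
3. Simulate each model's Mössbauer spectrum with both calculated isomer shifts and your experimental quadrupole splitting. One narrow doublet argues against the distorted closed core, whereas two doublets leave either topology possible.
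4. Check pre-edge shape, weighted energy, and area against TD-DFT calibrated on known complexes, allowing at least 10% area error.

Write "open" if a long distance and similar irons accompany your intense peak.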